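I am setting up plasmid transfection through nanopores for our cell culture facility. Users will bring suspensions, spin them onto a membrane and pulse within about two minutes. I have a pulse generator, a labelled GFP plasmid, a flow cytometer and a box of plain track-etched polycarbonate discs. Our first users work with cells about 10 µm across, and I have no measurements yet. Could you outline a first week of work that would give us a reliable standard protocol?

Devote most of the week to the membrane surface, and send some discs for coating today. It is natural to suppose that any material will do once cells are spun against it. With only two minutes available, however, plain discs can fail almost completely even under well-tuned pulses.

Request atomic layer deposition of alumina, about 12 nm thick, at 90 °C. This can transform delivery, most likely because cells stick early and close the gaps around the pores. Neither PVP nor fibronectin is a dependable shortcut.

Check the disc specifications as well. Multiply the porosity fraction by the squared ratio of cell diameter to pore diameter. Nominal 200 nm pores at 0.6% porosity give your cells about 15 pores each, which is a good starting point.

For the first run, prepare alumina as your benchmark beside the plain discs and any other candidates. Sediment about 2,700 cells/mm² at 200g for a minute, and rest each disc on 0.2 mg/ml labelled plasmid in water. Separate the electrodes by 0.5 mm and deliver 28 V pulses lasting 200 µs at 40 Hz, in two 40-second trains. Hold every disc to the two-minute delay your users will have.

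Take a portion directly to the cytometer. Where few cells are positive, inspect spare discs over five hours for aggregates before considering a higher voltage. If you need still greater uptake, consider alumina nanostraws with the floor between them coated too.

Reseed a known number from each condition, plus untouched cells and cells pulsed without DNA. At 48 hours, measure GFP and count the cells, because a good viability score can hide detachment. Falling counts may reflect plasmid toxicity, so try a lower dose while watching for more untransfected cells.

These expectations come from INS-1 cells alone, with little evidence on fibronectin and no direct measurement of sealing. Repeat the surface pilot for each new line.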